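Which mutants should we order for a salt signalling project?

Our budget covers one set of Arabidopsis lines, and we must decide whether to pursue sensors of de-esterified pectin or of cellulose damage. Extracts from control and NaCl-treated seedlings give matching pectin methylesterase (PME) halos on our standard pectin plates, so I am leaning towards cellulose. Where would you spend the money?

Best answer: Hold the order until you have tested salt in the assay gel itself. Salt appears to stimulate existing PME, and extraction removes that ionic difference, so matching halos cannot exclude pectin. Extract with 500 mM KCl instead of NaCl, then run equal portions of each extract on gels with and without 100 mM added NaCl. Also dot-blot wall pectin from both seedling groups with 2F4, an antibody against de-esterified pectin. If salt enlarges the halos and strengthens the wall signal, keep the pectin sensors among your candidates.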